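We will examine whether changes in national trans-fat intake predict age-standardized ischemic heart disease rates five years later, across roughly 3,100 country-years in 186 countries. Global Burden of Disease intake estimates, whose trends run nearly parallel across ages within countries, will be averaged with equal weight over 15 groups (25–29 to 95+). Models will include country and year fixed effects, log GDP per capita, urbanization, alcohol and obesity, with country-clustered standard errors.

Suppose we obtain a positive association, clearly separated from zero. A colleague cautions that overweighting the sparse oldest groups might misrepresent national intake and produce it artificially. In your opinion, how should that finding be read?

The materials here are estimates, so it helps to ask what each processing step does to them. Equal weighting gives the groups aged 80 and over four fifteenths of the total, far more than their population share, and your colleague is right that this can misstate national intake. Country fixed effects, however, remove any constant offset, leaving only changes within countries. To manufacture an association, the oldest groups would need trends that diverge substantially from the rest and also track later heart disease. Your trends are nearly parallel, so almost any weighting gives nearly the same changes. If they are parallel in proportional terms, the coefficient might be modestly rescaled, but its sign should hold. Fixed weights also keep population ageing out of the exposure, as age standardization does for the outcome.

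The modelling that produced the intake figures does more than fill gaps. It smooths across years and borrows from other countries, so the five-year lag says little about timing. If your disease rates also come from the Global Burden of Disease, shared covariates could contribute to the association, particularly where death registration is poor. Restricting the analysis to countries with good registration and dietary data would show how much this matters.

Year effects remove shared global trends, and clustering handles serial correlation, but neither removes national changes in smoking or cardiac treatment. These have large effects and could plausibly accompany trans-fat reductions, so they could inflate the coefficient.

I would read the finding as a within-country association that is not an artifact of age weighting: larger falls in estimated trans-fat intake predict larger subsequent falls in ischemic heart disease, after your adjustments. That agrees with the known effects of trans fat on blood lipids, although the coefficient is not a causal effect size for individuals. A population-weighted rerun should give much the same result and settle your colleague's concern.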